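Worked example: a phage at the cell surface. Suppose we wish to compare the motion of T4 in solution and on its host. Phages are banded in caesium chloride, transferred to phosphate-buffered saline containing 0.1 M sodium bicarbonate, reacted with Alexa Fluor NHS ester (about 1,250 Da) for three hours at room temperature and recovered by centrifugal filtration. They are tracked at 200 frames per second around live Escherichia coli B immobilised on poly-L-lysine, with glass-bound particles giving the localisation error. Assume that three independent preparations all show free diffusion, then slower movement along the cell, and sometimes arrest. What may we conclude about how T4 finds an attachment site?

Consider what the phage goes through before you see it. Its first hazard is leaving caesium chloride, since abrupt dilution can burst T4 heads and release their DNA. Stepwise dialysis avoids this, and even the resulting ghosts keep their tails and adsorb. Shock would therefore affect claims about infection much more than the approach to the cell.

It then spends three hours in mildly alkaline buffer, which it tolerates, collecting dye on exposed lysines. Could that disable its fibres? Most available lysines are on the head and tail, while the receptor-binding tips are small targets. To mislead you, labelling would have to alter many of the six long fibres on much of the population, which is unlikely at ordinary labelling levels. Badly affected particles should mostly keep diffusing, whereas yours associate with cells and sometimes stop. Comparing plaque titre and adsorption with mock-labelled phage would quantify any loss.

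You can reasonably conclude that T4 arrives by three-dimensional diffusion, moves over the surface while reversibly bound, and sometimes settles, provided that the slow movement exceeds your localisation error. This fits long fibres binding and releasing in turn before firm attachment. The tracks alone do not show that each arrest delivers DNA, or that surface movement speeds the search.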